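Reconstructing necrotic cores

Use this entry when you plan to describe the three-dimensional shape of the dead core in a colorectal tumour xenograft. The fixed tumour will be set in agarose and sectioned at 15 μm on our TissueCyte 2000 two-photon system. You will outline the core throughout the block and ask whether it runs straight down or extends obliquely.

These stacks are built by imaging tiles, cutting, and stitching each plane. For tumours in agarose, the TissueCyte 2000 keeps consecutive planes within about 20 μm, while the two ends separate laterally by up to a few hundred microns.

1. Cast 90 μm fluorescent agarose beads around every tumour, a few hundred per plane. Spheres have no tilt of their own, whereas tissue might.
2. Fit bead centres and link them across sections, saving some beads as an unbiased test.
3. Fit all plane offsets to the bead displacements by uncertainty-weighted least squares. Fix one plane at zero, because shifts are relative.
4. Chart x and y offsets against depth, because either can drift alone. Skip correction if both are negligible.
5. Compare sides, since translation cannot mend rotation, deformation or stitching errors.
6. Subtract offsets common to all sides, and see that the saved beads lose their slant.
7. Those beads cannot expose tissue slippage or a bias they all share, so verify an oblique core with independent imaging before recording it.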